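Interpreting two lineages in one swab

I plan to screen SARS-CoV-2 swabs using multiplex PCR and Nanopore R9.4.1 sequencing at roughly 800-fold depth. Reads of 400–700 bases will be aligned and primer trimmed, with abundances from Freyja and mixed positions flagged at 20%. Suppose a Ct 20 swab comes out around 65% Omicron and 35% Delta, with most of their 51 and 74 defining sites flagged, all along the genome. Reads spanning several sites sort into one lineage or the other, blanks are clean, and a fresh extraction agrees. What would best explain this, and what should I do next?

The best explanation is Omicron and Delta co-infection. Request a second swab to confirm it and exclude mixing at collection, notify your public health laboratory, and watch later samples for recombinants.

Could Nanopore errors mimic the minor lineage? R9.4.1 miscalls roughly 5% of bases, whereas Delta contributes about 280 of 800 reads per site, well above both that noise and your 20% threshold. Errors also would not recreate dozens of Delta-defining changes linked on the same reads. A single recombinant would show one lineage at each position, switching at breakpoints. Finally, the high viral load, clean blanks and matching fresh extraction make laboratory contamination unlikely.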